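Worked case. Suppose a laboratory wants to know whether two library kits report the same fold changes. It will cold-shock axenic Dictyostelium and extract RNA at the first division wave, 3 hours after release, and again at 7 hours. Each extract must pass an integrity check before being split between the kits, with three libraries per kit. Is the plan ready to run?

Degraded RNA could favour one kit, but the integrity check excludes it.

A subtler issue is that one sample is tied to the first visible division after a stress. Such samples can misrepresent normal dividing cells, because recovery may alter expression and transcription runs ahead of division. In Dictyostelium, cold probably distorts the first cycle, and growth genes peak at 3 hours. Mitosis and S-phase genes should be drawn from 5–7 hours against that reference, or the signature may be reversed.

All of this may happen in these flasks, but it causes an error only when a phase is assigned to a sample. Here both kits receive the same RNA, and the question is whether they agree. A transcript's true fold change is identical for both, whichever phase it belongs to. The plan can run as written.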